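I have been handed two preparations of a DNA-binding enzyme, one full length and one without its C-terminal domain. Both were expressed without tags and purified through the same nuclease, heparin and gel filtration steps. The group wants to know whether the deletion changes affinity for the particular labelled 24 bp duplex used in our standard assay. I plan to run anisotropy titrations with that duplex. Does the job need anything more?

I would want more if a tag or a general claim about the domain were involved. A common N-terminal tag is known to distort this comparison in one basic enzyme, where it lowers the truncation's affinity alone and makes the domain seem essential on short DNA. The same enzyme without tags shows a deletion defect on long duplexes but none on a short one. That is why domain mapping normally means untagged proteins and a range of lengths, with each end tagged in turn for cells.

Neither concern applies to this request. These proteins never had tags and went through the same purification, so there is nothing to cleave or move. The question names a single duplex, and I will be measuring that very molecule. Whatever happens at 60 bp cannot alter the answer.

I'll hold the probe at 1 nM, titrate each protein to saturation in the same buffer, and fit replicate curves. Then I'll report the truncation's Kd divided by the full-length Kd, with its uncertainty, as the deletion's effect on this 24 bp duplex. The single-probe experiment goes ahead as planned.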